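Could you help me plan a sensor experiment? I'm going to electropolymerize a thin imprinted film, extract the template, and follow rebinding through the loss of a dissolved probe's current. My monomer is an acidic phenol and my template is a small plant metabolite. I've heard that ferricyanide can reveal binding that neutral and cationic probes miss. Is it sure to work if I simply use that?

No. Its advantage is established only for very thin cefalexin-imprinted poly(indole-3-acetic acid), although acidity is no reason to reject it.

Scan ferricyanide, ferrocenedimethanol and hexaammineruthenium on bare, polymerized, extracted and incubated electrodes, including non-imprinted films and analyte-free incubations. Judge the fractional current loss between extraction and incubation, because a probe blocked by the fresh coating can still miss rebinding. Adopt whichever most clearly separates the imprinted response from both controls, regardless of charge. If that comparison is beyond your resources, begin with ferricyanide and a non-imprinted control.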